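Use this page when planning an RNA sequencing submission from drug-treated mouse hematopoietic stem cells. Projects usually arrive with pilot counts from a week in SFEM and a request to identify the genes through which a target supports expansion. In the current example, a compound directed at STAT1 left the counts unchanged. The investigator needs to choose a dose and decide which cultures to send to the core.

The customary choice is to sequence the highest tolerated dose in the pilot medium, but this may miss the relevant genes. SFEM contains albumin and favors differentiation and inflammatory cytokine secretion. Reliance on basal interferon signaling can remain invisible there despite dose escalation.

1. Redo the pilot in albumin-free polyvinyl alcohol (PVA) medium alongside SFEM, with matched vehicle wells from every mouse. The quieter background may uncover a requirement.
2. Select the lowest dose that works in PVA, and corroborate it with another inhibitor to limit off-target signatures.
3. Compare treated-to-vehicle ratios of absolute stem cell numbers between media on a log scale. Percentages can climb while cells are being lost.
4. Sort stem cells from all four conditions, adding EPCR+CD34− gates because interferon induces Sca-1. Sequencing whole wells would confound expression with differentiation.
5. Model donor, medium, treatment and the medium-by-treatment interaction, which identifies responses that differ between media.
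6. If interferon-response genes fall only in PVA, measure free drug or target engagement. Cytokine compensation is unproven, and lower exposure in SFEM would give the same pattern.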